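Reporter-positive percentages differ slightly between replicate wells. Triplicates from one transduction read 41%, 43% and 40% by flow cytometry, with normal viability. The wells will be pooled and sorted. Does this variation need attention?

No, readings of 41%, 43% and 40% are in good agreement. The mean is about 41% with a standard deviation of 1.5 percentage points, which is ordinary pipetting and counting variation. Go ahead with the pool and sort:

1. Resuspend the pooled cells at roughly 1 to 5 million per mL in calcium- and magnesium-free PBS with 2% serum and 1 mM EDTA, then strain to remove clumps.
2. Gate on live single cells, using untransduced cells to set the reporter threshold. A 100 µm nozzle suits most cultured lines.
3. Collect into complete medium and replate fairly densely to help recovery.

Allowing for sorting losses, bring about four to five times as many cells as you want to recover.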